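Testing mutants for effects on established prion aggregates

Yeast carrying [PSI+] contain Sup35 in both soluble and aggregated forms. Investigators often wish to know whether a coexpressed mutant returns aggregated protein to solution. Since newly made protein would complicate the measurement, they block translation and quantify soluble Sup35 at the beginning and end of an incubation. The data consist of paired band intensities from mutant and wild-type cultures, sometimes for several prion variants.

Interpretation begins with what the wild-type pool does. Polymer ends remain active without protein synthesis, and in stable, slowly fragmented variants they remove monomer faster than Hsp104 returns it. The baseline is then a decline. Demanding a rise misses any mutant whose extra release only reduces or cancels that loss. Readily fragmented variants may show no decline, so each variant needs its own baseline.

Match the strains for variant and total expression, and use five or more replicates. Sample each culture, then incubate portions for about 100 minutes in cycloheximide with and without 3 mM guanidine hydrochloride. Measure soluble protein by gel entry after treatment in 2% SDS at 53°C, and calculate R = soluble after / soluble before.

Enhanced resolubilization requires two statistically supported findings. The mutant's R exceeds that of wild type in cycloheximide alone, and inhibition of Hsp104 by guanidine restores the mutant's decline. The second finding shows that its soluble protein remains available for capture. Guanidine-treated wild type reveals the inhibitor's general effect. The inference is indirect and gives no release rate.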